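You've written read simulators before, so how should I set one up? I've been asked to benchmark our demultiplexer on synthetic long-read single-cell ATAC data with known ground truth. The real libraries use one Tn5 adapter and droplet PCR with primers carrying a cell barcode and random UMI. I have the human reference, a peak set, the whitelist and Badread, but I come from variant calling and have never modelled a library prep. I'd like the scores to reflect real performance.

I'd write a short script that builds complete library molecules, then use Badread only for sequencing errors.

- Draw about 5,000 cells from the whitelist with log-normal fragment counts, plus many empty droplets containing ambient fragments. Allow multiple barcodes per droplet if your chemistry does.
- Sample fragments using real lengths, with roughly 40% in peaks and the rest from the background.
- Add the full primer, barcode, UMI and Tn5 adapter structure to both ends, reverse-complemented at the far end.
- Give most molecules the same barcode and UMI at both ends, drawing UMIs independently for the rest. Single-adapter strands probably fold back and copy their own tags, so these are valid reads whose ends can correct each other. Start near 80% matching, then measure your own split, allowing for sequencing errors, since it may vary by protocol.
- Give fragments uneven PCR copy numbers. Let some copies acquire new UMIs if the UMI primers act in every cycle, while preserving the overall matching fraction.
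- Add primer dimers, truncations (including a realistic share of single-barcode reads) and chimeras yourself, recording everything in a truth table.

Give Badread one FASTA record per molecule, and set its fragment length well above your longest so that it reads them whole. Turn off its own chimeras, and match the error model and identity to your flow cell and basecaller. Its read headers name the source record, which links back to your truth table.

Tune the simulation until read lengths, barcode edit distances and end agreement for both barcodes and UMIs resemble a real run, then report correct, wrong and unassigned fractions across several error rates. Simulations tend to flatter demultiplexers, so also test real reads with decoy barcodes added to the whitelist, or a species mixture if available.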